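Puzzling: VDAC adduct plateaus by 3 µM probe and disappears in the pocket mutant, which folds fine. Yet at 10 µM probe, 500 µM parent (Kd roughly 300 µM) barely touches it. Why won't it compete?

Most likely the probe is simply outcompeting the parent. A plateau by 3 µM suggests a probe Kd around 1 µM or lower, so 10 µM is at least ten times Kd, while the parent is at only 1.7 times its own. With a 1 µM Kd, occupancy would fall from 91% to 79%, a signal loss of just 13%. The plateau and mutant result support a real pocket, so keep the site.

In order of likelihood, I would address these causes:

1. The probe concentration is too high. Try 0.1, 0.3 and 1 µM with 500 µM parent, preincubated for 20 minutes. At 0.3 µM, expect roughly 55% protection on the same assumptions. Even with trace probe, the ceiling is about 60%.
2. Irradiation is too long. Covalent labeling accumulates while the parent exchanges, so use an exposure where signal is still rising linearly.
3. Free parent is well below 500 µM. Check for precipitation, minimize lipid and detergent, and go to 1 to 2 mM only if it dissolves.

Run the probe titration first, with a short exposure, matched solvent and the mutant as background. Protection that grows as probe falls settles it. If none appears despite soluble parent, try a tighter, nonphotoreactive analog. Protection by that analog alone leaves parent binding unresolved: it may bind elsewhere, bind more weakly than you thought, or possibly fit alongside the probe. In that case, dock both and test whether the mutant loses the parent's functional effect.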